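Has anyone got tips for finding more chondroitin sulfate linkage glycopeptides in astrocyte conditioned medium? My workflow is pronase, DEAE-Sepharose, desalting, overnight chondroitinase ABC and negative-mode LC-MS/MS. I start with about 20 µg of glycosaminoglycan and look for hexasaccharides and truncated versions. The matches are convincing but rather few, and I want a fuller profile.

Most people would start by concentrating more medium. Unfortunately, that also loads more DNA and RNA, which stick to DEAE and inhibit chondroitinase. Even by morning, your commonest remnant may be an octasaccharide, larger than anything you are looking for.

You can check today. Take a convincing hexasaccharide match and seek partners 379.1115 and 459.0683 Da heavier, corresponding to another disaccharide without or with sulfate. Then extend the whole search to four extra disaccharides, keeping your current masses.

For the next batch, put benzonase directly after desalting. Use 50 mM Tris-HCl at pH 8.0, supplemented with 2 mM MgCl2 and 1 mM CaCl2, and allow two hours at 37 °C. Stop it with heat and clear the fragments through a centrifugal ultrafilter before the chondroitinase goes in.

The supporting evidence is limited, so run a control lacking benzonase. Extract m/z 458.06 from both, distinguishing singly charged monosulfated disaccharides from doubly charged disulfated tetrasaccharides by isotope spacing. Digestion is nearly finished when tetrasaccharides make up under about 1% of released products and nothing longer remains.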